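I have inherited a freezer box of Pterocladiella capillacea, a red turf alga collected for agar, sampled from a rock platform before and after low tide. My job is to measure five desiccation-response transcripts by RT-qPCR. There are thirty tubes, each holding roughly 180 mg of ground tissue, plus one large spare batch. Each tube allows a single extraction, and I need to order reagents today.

My instinct says that polysaccharide means CTAB/LiCl or a specialist kit. But CTAB earns its keep in browns, with their phenolics and alginate. In an agar-producing red, slow handling and precipitation probably just lose RNA. Guanidine lysis with a silica column should give roughly fourfold more or better, usually less degraded.

So I'll order an ordinary plant column kit, vortex the powder into its guanidine buffer before it thaws, clarify, add ethanol, bind, wash, elute and DNase-treat. Few species have been tested, so the spare batch gets a triplicate yield and integrity check first.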